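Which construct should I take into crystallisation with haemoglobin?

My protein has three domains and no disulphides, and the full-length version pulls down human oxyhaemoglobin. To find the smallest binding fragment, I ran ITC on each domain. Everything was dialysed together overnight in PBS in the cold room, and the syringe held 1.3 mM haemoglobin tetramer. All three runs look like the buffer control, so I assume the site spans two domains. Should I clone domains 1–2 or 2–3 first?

Repeat the titrations with fresh proteins dialysed in PBS containing 1 mM β-mercaptoethanol before you clone anything. Your choice rests on three negatives that could all be false.

Millimolar oxyhaemoglobin left overnight without reductant can stop binding, even at 4 °C. It probably generates superoxide and peroxide that damage the binding surfaces. Adding reductant later may not undo this, so replace the domains as well as the haemoglobin.

Add 70 μL of neat β-mercaptoethanol per litre just before the overnight cold dialysis. At 25 °C, inject 2 μL portions of 1.3 mM tetramer into 130–200 μM domain, and subtract a complete haemoglobin-into-dialysate run.

The evidence for this precaution is qualitative and comes from one receptor system, so check it with your full-length protein. If that binds the protected haemoglobin but not the old stock, handling was at fault.

Any domain that now binds is a crystallisation candidate. Move to two-domain constructs if the single domains remain negative with protected samples, at a second temperature and in pull-downs.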